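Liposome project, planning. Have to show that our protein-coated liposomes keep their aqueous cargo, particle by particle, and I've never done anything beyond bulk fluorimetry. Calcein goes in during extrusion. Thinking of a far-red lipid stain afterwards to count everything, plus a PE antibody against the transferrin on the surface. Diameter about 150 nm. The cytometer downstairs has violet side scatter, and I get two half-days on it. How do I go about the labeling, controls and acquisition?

I'd trigger on the far-red lipid signal, gate PE positives, and report the fraction containing calcein. If possible, add about 0.1 to 0.5 mol% DiD before extrusion, since staining afterwards creates dye particles. Load calcein at around 1 to 5 mM, because the concentrations used in bulk leakage assays self-quench, and remove free dye by size exclusion.

Spin the antibody at about 17,000 g for 10 minutes, titrate around 0.5 to 5 µg/mL, and stain for an hour in the dark. Keep all buffers filtered and iso-osmotic with the interior.

Bring buffer, antibody alone, lipid dye alone, single-color liposomes for compensation, and both uncoated and calcein-free liposomes with antibody. Add a 0.1% Triton tube, in which real liposomes should disappear. A mixture of calcein-only and DiD-only liposomes, made just before reading, checks for coincidence. If you add the lipid stain and antibody together, compare each channel's counts with its single stain under the same trigger. Labels with different targets can interfere, though yours may not. If one drops, try adding it first.

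Spend the first session on gains, thresholds and dilutions, using the slowest flow and starting near 10⁷ particles per mL. Choose a dilution where counts fall proportionally while brightness stays constant. Record violet scatter too, though 150 nm liposomes may sit in its noise. Use the second session for replicates, with 10,000 liposomes each and fluorescence calibration beads.

Calcein will probably be your dimmest signal. If loaded and empty liposomes overlap, image them immobilized by TIRF microscopy, backed by a bulk dequenching assay.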